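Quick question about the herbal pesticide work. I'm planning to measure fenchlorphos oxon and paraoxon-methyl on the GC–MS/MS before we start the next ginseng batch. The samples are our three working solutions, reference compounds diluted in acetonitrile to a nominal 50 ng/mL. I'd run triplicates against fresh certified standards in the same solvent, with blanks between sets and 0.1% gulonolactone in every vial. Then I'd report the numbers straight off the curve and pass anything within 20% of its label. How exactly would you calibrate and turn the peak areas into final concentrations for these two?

The quantity I want is concentration in acetonitrile, and peak area will report it provided standards and samples pass through the inlet equally well. These oxons can adsorb or degrade on active sites, so matrix enhancement is my first thought. There is no ginseng extract in these vials, however, and both sides share the solvent and gulonolactone level. Even if the protectant works imperfectly for either compound, its effect should cancel at matched concentrations.

Could both sides be wrong together? Hydrolysis or evaporation in the working solutions would show up against fresh certified standards, which is the point of the exercise. The blanks cover carryover. Residual adsorption could bend the bottom of the curve, but that would be visible in the calibrators, and 50 ng/mL can sit comfortably in the middle. I see no convincing route to a hidden bias approaching 20%.

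I would build a separate external curve for each compound at 10, 25, 50, 75 and 100 ng/mL, using the certified values and adding gulonolactone identically throughout. I would fit quantifier transition area against concentration by linear regression with 1/x weighting and a free intercept, expecting standards to back-calculate within about 15%. Retention time and qualifier ratio confirm identity, and injecting the standards before and after the samples covers ordinary drift.

For each injection, concentration is the area minus the intercept, all divided by the slope. If standards and samples receive the same proportional addition of protectant and the levels are entered as their values before that addition, the dilution cancels. Otherwise, I would use in-vial standard concentrations and multiply by the sample dilution factor. Then I would average each triplicate and report the mean and relative standard deviation.

I am confident the plan can go ahead as written. Read both compounds straight off their curves, without recovery or matrix correction, and pass means from 40 to 60 ng/mL.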